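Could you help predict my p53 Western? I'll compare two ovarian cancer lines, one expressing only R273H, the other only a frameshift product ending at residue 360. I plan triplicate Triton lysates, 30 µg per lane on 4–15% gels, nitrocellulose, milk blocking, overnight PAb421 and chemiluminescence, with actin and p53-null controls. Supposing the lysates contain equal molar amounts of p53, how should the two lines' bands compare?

My first thought is that equal molar amounts should give equal bands, but that assumes both proteins carry the antibody's epitope. PAb421 works as a general p53 reagent on full-length protein, including most missense mutants, because they keep the extreme C-terminus. Its epitope lies at approximately residues 371–380 of the 393.

R273H changes one residue in the DNA-binding domain and leaves that stretch intact. The frameshift product ends at residue 360, so the epitope is never made. This is a complete loss of the binding site, which more lysate or a longer exposure cannot overcome. The actin control would look normal, and the p53-null control would make the empty lane look like a true absence of protein.

I also wonder about modification, since phosphorylation or acetylation around this epitope can reduce PAb421 binding. That might weaken the R273H signal, but this mutant usually accumulates to high levels, so I doubt it would erase the band.

I therefore expect a clear band near 53 kDa in the R273H line and no specific band in the frameshift line, which should resemble the null control despite containing just as much p53. To compare amounts, use an N-terminal antibody such as DO-1, which recognises approximately residues 20–25. That should give bands of broadly similar intensity, with the truncated product running a few kilodaltons lower, roughly 48–50 kDa. Running PAb421 alongside it would then confirm the missing C-terminus.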